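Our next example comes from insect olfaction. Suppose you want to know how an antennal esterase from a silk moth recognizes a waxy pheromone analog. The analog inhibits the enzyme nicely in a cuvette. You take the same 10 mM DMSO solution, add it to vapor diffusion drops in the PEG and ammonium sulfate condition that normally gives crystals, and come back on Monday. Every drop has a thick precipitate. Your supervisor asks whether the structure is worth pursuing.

If you report that the complex won't crystallize, you may be blaming the protein for a delivery failure. The cuvette needed only a trace of analog. Your drop needs almost a millimolar, and DMSO loses most of its dissolving power as soon as you dilute it. A waxy compound can then come down heavily enough to spoil crystal growth.

Could you use less? Yes, but you might end up with poorly occupied sites. The more useful first move is to replace the stock solvent.

Here is what to write down. Combine 250 µl of Cremophor EL, also sold as Kolliphor EL, with 245 µl ethanol and 400 µl PEG 400. Add 100 µl water and 5 µl of 1 M Tris-HCl, pH 8.0. Cremophor is a surfactant, and the likely explanation for its usefulness is that micelles hold the ligand after dilution.

Next, weigh out solvent-free analog and bring it to 10 mM in this mixture. Divide 100,000 by the molecular weight to get the microliters you need for each milligram. Pipette 1 µl of enzyme at around 10 mg/ml, then 1 µl of reservoir, and last 0.2 µl of your new stock. Seal it over the reservoir your enzyme normally likes.

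On the same tray, repeat the DMSO version, and give both solvents two controls. Does a drop precipitate with no enzyme in it? Suspect ligand solubility. Does it precipitate with no analog? Suspect the protein's tolerance of the vehicle or reservoir. You need those answers because this recipe is only a starting point, with slender evidence and an unproven mechanism.

And if you get crystals, calculate an omit map before celebrating. Micelles can lower the free ligand concentration, and a beautiful crystal may contain protein alone.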